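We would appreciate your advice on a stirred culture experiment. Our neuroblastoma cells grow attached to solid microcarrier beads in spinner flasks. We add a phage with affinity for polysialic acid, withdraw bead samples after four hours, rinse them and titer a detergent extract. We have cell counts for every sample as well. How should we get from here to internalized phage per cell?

Dividing those titers by cell number would overstate uptake, possibly many times over, because phage clinging to the outside of cells ends up in the same extract. The customary remedies are unreliable here. Acid can damage cells before it has released all the phage, and proteases destroy only part of the infectivity. Instead, offer the phage so much dissolved receptor that it can be rinsed away.

Draw two equal samples, and let the beads settle between solution changes.

1. Give both samples two washes in culture medium.
2. Suspend them in medium containing 1 mg/mL polysialic acid, sold as colominic acid sodium salt, for five minutes at 37 °C under 5% CO₂. Do this three times with new solution, making sure that all the beads are exposed. Take the most care here.
3. Wash with five changes of PBS. Set aside any beads for microscopy in 4% paraformaldehyde.
4. Release the cells with brief trypsinization and strain out the beads. Spin for four minutes at 400 × g, wash twice with PBS and count the cells.
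5. Take up one pellet in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0. Vortex for ten seconds, leave for one hour at room temperature, and vortex for ten more. Treat the second pellet alike, but keep it unlysed.
6. Plate both, every time, and calculate (lysed PFU − unlysed PFU) ÷ cells per sample.

The unlysed value must be a small proportion of the lysed one. If it isn't, increase the competitor or the number of incubations.

Experience with this method is confined to a single phage and cell line, so validate it on beads. Binding at 4 °C followed by stripping should give background counts, and labeled phage should vanish from surfaces while persisting in vesicles. Test free phage for an hour in the lysis buffer too. Report the result as infectious phage per cell, since particles inactivated after entry go uncounted.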